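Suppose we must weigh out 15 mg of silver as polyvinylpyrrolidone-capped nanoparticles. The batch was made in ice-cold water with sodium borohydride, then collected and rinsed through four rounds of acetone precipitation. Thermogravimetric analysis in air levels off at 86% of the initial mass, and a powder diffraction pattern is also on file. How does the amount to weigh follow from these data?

Follow what reaches the pan. Spent borohydride forms borate, which each acetone addition can precipitate again. Heating removes polymer and water, so the residue fraction R comprises silver plus any dry salt, making it an upper bound.

If Rietveld refinement gives weight fractions S for silver and T for the borate tincalconite, which keeps 69% of its mass, silver's share of the residue is S/(S + 0.69T). The powder's silver fraction is therefore w = R × S/(S + 0.69T), and we need 15/w mg.

Diffraction misses amorphous borate and can understate silver, so for accurate dosing obtain w by nitric acid digestion and atomic absorption.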